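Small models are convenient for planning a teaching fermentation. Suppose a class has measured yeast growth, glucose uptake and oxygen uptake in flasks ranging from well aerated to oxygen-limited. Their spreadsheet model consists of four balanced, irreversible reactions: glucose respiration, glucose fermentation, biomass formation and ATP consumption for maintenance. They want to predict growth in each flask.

Fix both uptakes at their measured values and maximize biomass formation. In the genome-scale model Yeast 7, this would be insufficient, because a loop through unsupported mitochondrial aspartate transport (r_1117) raises predicted growth at high glucose-to-oxygen ratios. The spreadsheet, however, has no such transport or loop. Each reaction that makes ATP irreversibly consumes glucose, so there is nothing to block. Compare predictions directly with the measurements, examining slope and residuals. If they disagree, check the assumed ATP yields and adjust maintenance in the usual way.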